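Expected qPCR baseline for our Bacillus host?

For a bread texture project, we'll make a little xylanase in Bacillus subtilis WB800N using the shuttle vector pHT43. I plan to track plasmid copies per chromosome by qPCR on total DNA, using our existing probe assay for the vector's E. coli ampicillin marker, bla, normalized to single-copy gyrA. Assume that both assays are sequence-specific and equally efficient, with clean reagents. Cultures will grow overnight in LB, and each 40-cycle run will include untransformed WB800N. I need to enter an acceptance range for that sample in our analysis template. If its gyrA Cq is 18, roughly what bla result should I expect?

We would ordinarily expect an untransformed Bacillus to give no signal for an E. coli ampicillin marker. Its native beta-lactamase genes won't register in a sequence-specific probe assay, and clean reagents exclude the familiar traces of bla in polymerase preparations. What we would still be assuming is that a host without pHT43 has never acquired the same sequence by another route.

That is safe for an unmodified strain, but WB800N has been through eight protease knockouts and further marker manipulation. Such work generally uses E. coli plasmids carrying bla. A clean double crossover discards the backbone, whereas a single crossover leaves it in the chromosome. Because this marker isn't used for selection in Bacillus, a retained copy could go unnoticed and be omitted from the genotype.

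Against that, the listed deletions and cassette insertions could all be clean replacements. However, the strain's neomycin marker disrupts an earlier chloramphenicol resistance gene, just the sort of remnant an integrated vector would leave. That doesn't prove bla is alongside it, but with so many rounds of construction, it tips me toward retained backbone.

If so, we would see a strong signal. One bla per chromosome, amplified as efficiently as gyrA, gives the same Cq, and two copies bring it forward one cycle. Since gyrA lies near the origin, ongoing replication could delay bla relative to it, but overnight cultures should keep that difference to about a cycle or less. The host contribution would also add to every plasmid estimate.

Expect a bla Cq near 18, and enter 16.5 to 19.5 provisionally. I'm only moderately confident, because chromosomal bla is inferred from how the strain was built. Confirm the baseline on untransformed stock before locking the template, and subtract its measured bla/gyrA ratio from the transformants' values.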